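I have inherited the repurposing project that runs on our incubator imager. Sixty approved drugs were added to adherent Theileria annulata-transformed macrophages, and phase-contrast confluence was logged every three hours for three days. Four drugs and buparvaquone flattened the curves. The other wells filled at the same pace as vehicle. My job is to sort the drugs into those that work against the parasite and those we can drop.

I should add a stained parasite count for all sixty drugs before dropping any. Confluence tells me how much plastic the macrophages cover, and they can go on covering it for days with a parasite load about as low as buparvaquone would leave. Those smooth curves could therefore hide a good drug. The buparvaquone response only shows that I can detect something that stops the host. For now, the 56 go on record as having no effect on host growth, with antiparasitic activity not determined.

1. I will set up fresh plates with each drug at 10 µM for 48 hours, alongside vehicle and buparvaquone at 50 ng/mL.
2. I will fix them and stain for DNA with DAPI, for parasite nuclei with anti-H3K18me1, and ideally for the schizont surface too.
3. On a fluorescence microscope, I will count macrophages and the parasite nuclei inside each, covering at least 50 cells per condition in three experiments. Simply marking cells as infected or uninfected would overlook smaller schizonts.
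4. I will compute reduction as 1 − (treated nuclei per cell / vehicle nuclei per cell) and plot it against macrophage number relative to vehicle.
5. I will call a hit when parasite load falls more than three control standard deviations below vehicle. Slower host growth is never a requirement.
6. I will label hits with normal cell numbers as host-sparing. Any that deplete both parasite and host need toxicity testing on uninfected cells.
7. I will confirm hits at lower concentrations and in a second infected line, using DAPI or the surface stain to verify real parasite loss.

Soft agar is worth trying afterwards, since colony formation can fail while ordinary growth continues. I cannot predict whether any host-sparing hits will appear, as the evidence for them is limited to one chemical series in culture. Finding one would not establish a parasite target, a cure or efficacy in cattle.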